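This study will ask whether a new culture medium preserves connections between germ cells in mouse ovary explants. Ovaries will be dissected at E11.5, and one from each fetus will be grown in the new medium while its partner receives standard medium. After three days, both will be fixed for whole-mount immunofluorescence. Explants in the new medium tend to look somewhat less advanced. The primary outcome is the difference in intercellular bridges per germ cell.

The customary first choice would be to count TEX14 rings. We will not use that as the primary outcome, because bridges acquire TEX14 as they mature. In vivo, coverage grows from roughly half at E12.5 to nearly all at E14.5. A medium that merely delays development could therefore appear to destroy connections. Timing in culture is uncertain, so we will measure coverage in both groups.

Explants will be stained for RacGAP, TEX14, germ cells and membranes, and imaged at intervals of 0.5 µm or less. A scorer blind to both medium and TEX14 signal will identify RacGAP rings or bars connecting germ-cell pairs, rejecting remnants by their three-dimensional position. The primary outcome will be that count divided by germ cells in the same volume.

A second pass will determine the fraction of those bridges with any TEX14, including patches. Both outcomes will be compared within fetuses. Fewer RacGAP bridges per cell will be interpreted as reduced bridge abundance. A lower TEX14 fraction alone will be interpreted as reduced or delayed maturation.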